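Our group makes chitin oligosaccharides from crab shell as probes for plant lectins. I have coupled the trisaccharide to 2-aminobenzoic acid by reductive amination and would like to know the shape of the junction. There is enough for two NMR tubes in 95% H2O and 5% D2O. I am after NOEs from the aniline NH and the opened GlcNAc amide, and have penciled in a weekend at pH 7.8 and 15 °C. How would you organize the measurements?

Spend one tube on a titration before committing the weekend. Your pH of 7.8 fits textbook exchange rates but could be well over a unit too low. Protonation seems to keep this aniline NH exchanging in weak base, and an opened sugar's amide can outlast predictions.

I would try 9.4 as the favorite. It is borrowed from a single hyaluronan derivative, and your chitin compound lacks the neighboring uronate, so its optimum may differ. At 15 °C, record 1D spectra at pH 6, 7, 8, 8.5, 8.8, 9.1, 9.4, 9.7 and 10. Watch the two linker protons specifically, since fading amides on intact rings are no reason to stop. Choose the point where the less visible one is clearest.

Alongside the NOESY, obtain proton and carbon assignments at that pH and at 6. If they barely differ, the model should also serve near neutrality. Otherwise, report it as potentially specific to alkaline solution. Fit the junction as an ensemble using NOEs and three-bond couplings, and keep any untagged reference sugar out of base, where it can epimerize.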